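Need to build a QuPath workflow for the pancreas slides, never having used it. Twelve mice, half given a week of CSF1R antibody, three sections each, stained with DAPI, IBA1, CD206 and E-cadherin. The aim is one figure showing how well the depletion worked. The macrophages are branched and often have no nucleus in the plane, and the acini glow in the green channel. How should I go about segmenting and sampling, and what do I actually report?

Measure IBA1-positive area as a percentage of tissue area, using a pixel classifier. Cell detection starts from nuclei, so it would miss many of your macrophages and misassign their branches.

Scan whole sections at 20x with identical settings, ideally from levels at least 100 micrometres apart. If that's impractical, take about ten fields per section on a grid with a random start. Create a QuPath project, set the image type to fluorescence, check the pixel size, name the channels and mask the filenames.

Outline the tissue with a low-resolution thresholder on smoothed E-cadherin and DAPI, filling small holes to retain the interstitium. Remove lymph nodes, fat, folds and large vessels. Annotate islets separately if they interest you, since their macrophages are largely CD206-negative.

Next, build a training image from regions of both groups and open Train pixel classifier under Classify. Use random trees at about 0.5 to 1 micrometre per pixel, and paint small examples of macrophage, background and glowing acini. Include the green channel so it learns the autofluorescence. If IBA1 is in a clean red or far-red channel, a simple threshold may suffice. If it's green and barely exceeds the acini, restain in far-red. Check the overlay on untrained regions and a no-primary control, then turn the workflow into a script and run it unchanged on every slide.

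For each mouse, divide total IBA1 area by total tissue area across its three sections. Your n is six per group. Split the IBA1 mask into CD206-positive and CD206-negative areas as a secondary result, again per tissue area, because the total can hide a subset that survives brief blockade. Such sparing is inconsistent and may not occur in pancreas, so check whether both fall. Manually count nucleated IBA1 cells in a few fields per mouse too, because area also falls when cells shrink.

For the figure, show representative control and treated images with identical display settings and scale bars, beside plots of the total and each subset with one dot per mouse. Report the percentage reduction with its 95% confidence interval and a Welch's t-test.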